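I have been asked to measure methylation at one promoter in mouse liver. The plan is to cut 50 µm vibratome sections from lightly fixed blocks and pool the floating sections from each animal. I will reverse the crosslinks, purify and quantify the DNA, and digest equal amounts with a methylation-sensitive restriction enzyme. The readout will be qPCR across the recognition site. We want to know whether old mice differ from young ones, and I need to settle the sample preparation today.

Thick slices of fixed liver and a restriction enzyme make me think of Hi-C on free-floating sections. In that procedure, MboI cuts mouse liver chromatin poorly once the slices exceed about 10 µm, even though micrococcal nuclease still works at 50 µm. If I were adding my enzyme directly to sections, I would cut them at 8–10 µm and look at how well that same enzyme had digested them.

The order of my steps is different, however. Crosslink reversal and purification both come before the digest, so the enzyme will meet free DNA in solution and never has to work inside tissue. Because I quantify that DNA first, I can also give every sample the same number of units per microgram. Thickness just affects how many slices I need to collect.

I will include the normal controls for this assay, namely a mock digest and an unmethylated control DNA to show complete cutting. The vibratome stays at 50 µm, and I will extract and digest as planned.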